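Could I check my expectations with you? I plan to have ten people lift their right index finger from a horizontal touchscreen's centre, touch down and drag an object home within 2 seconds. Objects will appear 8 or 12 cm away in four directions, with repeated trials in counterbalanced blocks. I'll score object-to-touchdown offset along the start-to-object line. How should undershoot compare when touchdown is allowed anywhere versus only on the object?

Consider the participant's trial. The finger rests at the centre, an object appears, and two seconds are available to reach out and drag it home. When contact must be on the object, the whole reach is necessary. When contact is allowed anywhere, every centimetre of outward travel costs time and effort, so landing short pays, although habit still draws the finger towards the object. After a block change, the previous rule may linger for a few trials, but this would only dilute the difference slightly, and counterbalancing spreads it across conditions.

Scoring along one line does discard sideways deviations. However, undershoot is by definition the component along that line, and a purely sideways displacement leaves it unchanged. Even a reach misdirected by 15 degrees loses only about 3% of its projected length, or roughly 3 to 4 mm here. Angular errors would need to be much larger, and specific to one condition, to imitate a shortening of centimetres, which is unlikely for visible objects.

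Undershoot should therefore be clearly larger when touchdown is allowed anywhere, plausibly by centimetres, with more at 12 cm than at 8 cm and considerable variation between people. With touchdown restricted to the object, it should stay near zero, bounded by the object's size.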